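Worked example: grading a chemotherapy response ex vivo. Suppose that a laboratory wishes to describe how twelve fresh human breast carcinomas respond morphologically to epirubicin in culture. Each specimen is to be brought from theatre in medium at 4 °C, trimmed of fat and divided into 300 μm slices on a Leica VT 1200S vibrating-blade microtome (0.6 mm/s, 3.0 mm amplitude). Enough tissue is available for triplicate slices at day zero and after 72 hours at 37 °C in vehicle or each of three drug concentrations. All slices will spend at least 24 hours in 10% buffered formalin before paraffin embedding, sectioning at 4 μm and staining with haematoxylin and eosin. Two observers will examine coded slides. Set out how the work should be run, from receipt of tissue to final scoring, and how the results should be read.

Let's start with what could resemble drug injury. The blade could tear or crush fresh tissue, but it would have to damage much of the 300 μm thickness to spoil our reading. Slow vibratome cutting usually affects roughly the outer few cell layers, and our day-zero and vehicle slices share that damage, so we can simply section the interior. Culture itself may cause some death, but slices this thin generally tolerate 72 hours, and comparing vehicle with day zero reveals exceptions.

So we record transport time, slice promptly in cold buffer and spread neighbouring slices across the five conditions, giving fifteen per tumour. We fix day-zero slices immediately and culture the rest with good aeration and matched vehicle. We then fix for a consistent period of at least 24 hours, embed flat and stain sections from comparable depths. Our observers independently estimate the percentage of carcinoma cells showing pyknosis, fragmentation or necrosis, using agreed grades and excluding cut edges.

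We read vehicle against day zero for preservation, and each dose against its own vehicle for response. Injury rising with concentration indicates an ex vivo epirubicin response, while preserved morphology indicates little response within 72 hours. Specimens with scant carcinoma or badly deteriorated controls are unevaluable.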